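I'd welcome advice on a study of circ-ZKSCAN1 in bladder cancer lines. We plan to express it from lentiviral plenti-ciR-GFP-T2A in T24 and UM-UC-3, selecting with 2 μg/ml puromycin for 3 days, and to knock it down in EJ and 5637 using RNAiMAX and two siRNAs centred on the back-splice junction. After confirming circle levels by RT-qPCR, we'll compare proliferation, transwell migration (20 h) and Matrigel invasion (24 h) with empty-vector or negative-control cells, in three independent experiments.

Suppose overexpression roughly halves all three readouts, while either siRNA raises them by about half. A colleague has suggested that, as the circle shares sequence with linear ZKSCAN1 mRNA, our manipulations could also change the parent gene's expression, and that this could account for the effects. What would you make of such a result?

I'll first ask how each manipulation could reach linear ZKSCAN1. An siRNA centred on the back-splice junction matches the linear message over only about ten contiguous bases on either side, too few for efficient cleavage. Seed-mediated repression is possible, and the two siRNAs necessarily overlap, but shifting the sequence changes the seed, so matching off-target phenotypes are less likely.

The vector supplies the circularised exons from a separate locus, so it doesn't compete with splicing of the endogenous transcript in cis. It can make some linear by-product, but that isn't full-length ZKSCAN1 mRNA. For your colleague's explanation to hold as an artefact, the vector and both siRNAs would have to move the parent gene substantially, in opposite directions, by unrelated routes. I think that unlikely. If the circle itself regulates its parent, that would be a mechanism of its action.

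I also wonder whether altered growth could explain the transwell counts. Halving them within 20 to 24 hours would require losing a whole doubling in that time, which means near-complete arrest or considerable death. If your proliferation readout halves over three or four days, the difference accumulated in one day is roughly 15 to 20 percent, and probably less in a low-serum upper chamber. That could inflate the effect somewhat, but wouldn't account for it. The same arithmetic applies to the knockdown increase.

I would read the result as good evidence that circ-ZKSCAN1 restrains proliferation, migration and invasion in these lines in vitro, given reciprocal effects and two agreeing siRNAs. To answer your colleague directly, I'd run primers for a linear ZKSCAN1 region outside the circularised exons on the cDNA you are already making. I expect it to be essentially unchanged.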